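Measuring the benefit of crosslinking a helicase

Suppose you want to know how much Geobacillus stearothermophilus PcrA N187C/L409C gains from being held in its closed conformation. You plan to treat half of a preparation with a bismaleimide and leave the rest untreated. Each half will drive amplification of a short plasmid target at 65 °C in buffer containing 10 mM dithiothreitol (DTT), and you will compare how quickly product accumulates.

Regard the untreated half as at least partly locked. Its engineered cysteines spontaneously form a disulfide that holds the enzyme in the active conformation. It drives amplification in 10 mM DTT, and inhibition takes more than roughly 50 mM, so the planned comparison can make an effective lock look useless.

Set the baseline with a titration. Make a reference by reducing one aliquot, removing the reductant and immediately adding bismaleimide. Assay this and the untreated aliquot at the same limiting enzyme concentration in 0, 10, 50 and 100 mM fresh DTT. High DTT breaks the disulfide but largely spares the chemically crosslinked enzyme, so the reference distinguishes unlocking from general harm to the reaction. If no dose separates the samples, try a single-cysteine variant as the baseline.

Choose the dose that most inhibits the untreated enzyme while sparing the reference. Because disulfides can reform, measure the benefit of crosslinking with that dose present in both reactions throughout.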